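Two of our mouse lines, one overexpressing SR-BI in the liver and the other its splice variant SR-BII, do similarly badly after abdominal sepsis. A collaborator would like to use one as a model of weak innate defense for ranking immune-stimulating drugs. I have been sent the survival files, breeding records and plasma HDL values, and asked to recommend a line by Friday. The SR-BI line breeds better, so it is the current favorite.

Mouse adrenals draw their cholesterol reserve from HDL, so these survival files may partly record hormone failure. An SR-BI-rich liver can leave that reserve almost empty before sepsis begins, however little transgene the adrenals express. We could end up ranking immune drugs in animals dying for lack of corticosterone.

On Friday I will therefore propose a qualifying experiment. Both lines and their wild-type littermates will each get a vehicle arm and an arm receiving methylprednisolone plus fludrocortisone. I will read each genotype's benefit against its own vehicle survival, since steroids might level the groups simply by making controls worse. Separate animals will provide cortical Oil Red O measurements and 24-hour septic corticosterone, helping me distinguish replacement from general suppression of inflammation.

Similar mortality does not imply a shared cause, and an SR-BII line may lose about half its adrenal lipid without a clear hormone deficit. The evidence is slim, so I will test both. I will favor a line with adequate corticosterone and no rescue, then confirm that it really has an immune defect.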